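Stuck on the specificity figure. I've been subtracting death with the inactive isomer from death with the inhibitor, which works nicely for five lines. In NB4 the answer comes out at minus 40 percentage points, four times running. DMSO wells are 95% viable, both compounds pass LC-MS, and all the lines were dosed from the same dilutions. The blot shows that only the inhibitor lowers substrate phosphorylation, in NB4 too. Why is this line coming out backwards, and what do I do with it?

Most likely the isomer hits something else that NB4 depends on. Your blot shows it is inactive against your target, but it can still be toxic, and then subtraction stops measuring specificity. PIR3.5, the control for the PAK inhibitor IPA-3, can do this in HL-60 while sparing other leukemic lines, so validate your control in each line.

Run full dose responses of both compounds in NB4 and one well-behaved line at a fixed cell density, reading Annexin V and a viability dye. Include a combination of the two compounds to help separate these causes, likeliest first:

1. The isomer has its own off-target activity. It should still kill with the inhibitor present. Use a lower matched dose if one spares the cells while the inhibitor still suppresses phosphorylation, or change control compound.
2. The isomer batch contains something NB4 is sensitive to, such as residual metal, which routine LC-MS misses. An independent or repurified batch would lose the toxicity.
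3. Both compounds are toxic, but inhibiting your target protects NB4. The inhibitor should then rescue isomer-treated cells, as should a structurally unrelated inhibitor of that target.

Keep NB4 in the figure, but plot DMSO, inhibitor and isomer separately for all six lines, since subtraction can hide shared toxicity in the others too. State that the isomer is not a valid negative control in NB4 at this dose. Its toxicity doesn't tell you whether the inhibitor kills on or off target. If you need a specificity claim there, use an unrelated inhibitor and target knockdown, checking that each lowers phosphorylation comparably and reproduces the death, or, better, rescue with an inhibitor-resistant mutant.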